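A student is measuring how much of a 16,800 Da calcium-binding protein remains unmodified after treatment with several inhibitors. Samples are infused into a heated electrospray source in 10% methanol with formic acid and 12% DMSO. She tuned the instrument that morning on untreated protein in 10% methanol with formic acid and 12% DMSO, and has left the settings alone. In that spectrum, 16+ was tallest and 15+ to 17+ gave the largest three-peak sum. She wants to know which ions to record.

Electrospray gives protein molecules varying numbers of protons, producing a ladder of peaks whose heights depend on the solvent and source conditions.

**1. When can a tuning spectrum point to the wrong peaks?**

It can mislead when samples contain an additive that the tuning solution lacked. With a heated source, about 5–15% DMSO can strip charge even from an acid-unfolded protein, typically two or three charges at the upper end. Findings vary among laboratories, so the effect should be checked in the actual sample solvent.

**2. Does she need to adjust her selection?**

She does not. Her tuning solution already held 12% DMSO, so whatever the additive does is present in her spectrum. Applying a correction would count the effect twice and move her away from the strongest signals.

**3. What should she record?**

She should use 15+, 16+ and 17+ as planned. From m/z = M/z + 1.007, these fall at 1121.0, 1051.0 and 989.2. She can sum their intensities and compare each treated sample with the untreated control.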